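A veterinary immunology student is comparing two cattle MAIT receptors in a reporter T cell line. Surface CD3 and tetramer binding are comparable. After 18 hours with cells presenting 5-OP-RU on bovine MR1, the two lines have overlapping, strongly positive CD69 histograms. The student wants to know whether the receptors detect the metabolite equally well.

**1. What do the overlapping histograms establish?**

They establish that both receptors eventually activate the cells. Because CD69 approaches a plateau, 18 hours may let a less efficient receptor draw level, even if it needs about tenfold more metabolite to match the other early on.

**2. Which change would make the comparison most informative?**

The student should end the coculture at about 4 hours and measure both CD69 intensity and the positive fraction. Vehicle, receptor-negative and plate-bound anti-CD3 controls should end then too, and the lines' anti-CD3 responses should agree. The timing rests on little evidence and may differ for cattle receptors. A pilot at 2, 4, 6 and 20 hours will show when the stronger response is detectable but still growing.

**3. How can the student put a number on any difference?**

The student should titrate 5-OP-RU at that early time, starting with 0.0001–1 nM, and choose a response level that both lines reach. The fold gap equals the dose required by the weaker receptor divided by that required by the stronger. One concentration cannot supply this number.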